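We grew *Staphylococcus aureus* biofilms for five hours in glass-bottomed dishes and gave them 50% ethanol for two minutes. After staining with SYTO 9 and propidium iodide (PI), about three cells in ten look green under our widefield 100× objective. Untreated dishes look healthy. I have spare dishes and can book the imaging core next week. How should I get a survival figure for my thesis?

For now, write "no more than about 30% of imaged cells survived, and at least about 70% were damaged". Some green cells may have lost their nucleic acids. These would escape PI staining while keeping a SYTO 9 border that PI does not replace, and your microscope would blur that border into a dot.

Spend your booking on structured illumination of treated, untreated and killed dishes. Using separate channels, tally filled green cells without PI (I), red-centred cells with any border (R), and empty green rings (H). Your intact fraction is I/(I+R+H). If half your green cells were rings, 30% would become 15%.

The ring evidence is qualitative and other groups' findings are inconsistent, so test your strain. Image one field after DAPI, again after PI, and finally after SYTO 9, which goes last because 405 nm light excites it too. Empty cells should emerge only in the final image.

Withdraw both limits if many green cells wear red shells, which suggest extracellular nucleic acids. Finally, back any survival claim with colony counts.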